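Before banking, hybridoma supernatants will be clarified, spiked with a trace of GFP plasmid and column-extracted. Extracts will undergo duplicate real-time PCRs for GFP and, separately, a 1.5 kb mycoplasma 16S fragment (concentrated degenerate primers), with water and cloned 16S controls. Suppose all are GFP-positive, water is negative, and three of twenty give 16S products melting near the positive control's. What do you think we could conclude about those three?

Let's start with what our samples contain that the water doesn't: GFP plasmid, anything shed by the columns, and material from the cultures. Concentrated degenerate primers could misprime on the plasmid, or amplify E. coli DNA left over from its preparation, and the water would never show it. But we have a better comparison in the seventeen negative extracts, which received the same spike and the same extraction. A shared contaminant strong enough to amplify reliably should appear in most of them. One at the detection limit would give scattered late wells, with poor agreement between duplicates. With only a trace of plasmid added, this is an unlikely explanation for three reproducible positives.

Next we should ask what matching the control's melt tells us. Primer dimers usually melt well below a long 16S product, so they fit poorly. Another bacterium's 16S could melt nearby, but ordinary bacteria growing in a culture usually make themselves visible, whereas mycoplasma commonly persists unnoticed. The melt therefore supports mycoplasma without identifying a species. The GFP signal shows that we recovered amplifiable DNA, although it needn't track the efficiency of a 1.5 kb reaction. That matters more for weak infections among the negatives than for these three.

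So we can conclude that the three supernatants very probably contain mycoplasma DNA, and we should treat those cultures as contaminated. We would quarantine them and keep them out of the bank, then check for the 1.5 kb band and sequence it to confirm and name the organism.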